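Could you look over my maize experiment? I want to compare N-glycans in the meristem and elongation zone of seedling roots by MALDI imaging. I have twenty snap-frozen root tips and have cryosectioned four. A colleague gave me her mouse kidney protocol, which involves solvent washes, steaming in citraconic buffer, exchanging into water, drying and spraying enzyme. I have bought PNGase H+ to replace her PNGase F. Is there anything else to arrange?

Your roots have never been fixed, and that is the largest risk. Frozen mammalian tissue can work with adapted protocols, but plant cryosections may yield nothing, perhaps because their glycoproteins wash off or remain inaccessible.

Start with a few of the intact tips. Fix them in 10% formalin for 24 hours, rinse, dehydrate, clear in xylene and embed in paraffin. Cut lengthwise at 7 µm onto indium tin oxide slides, then bake, dewax and rehydrate.

Keep the citraconic steaming, near pH 3 for 30 minutes, but delete the water exchange and dry directly in a desiccator. Your new enzyme releases plant core α1,3-fucosylated glycans, but it works best around pH 2.6. Spray it at about 100 U/mL, keep the slide humid at 37°C for two hours, add CHCA and image in positive mode.

My advice rests on limited nodule evidence, and other groups have had varying success. Look for xylosylated and core-fucosylated glycans confined to one root section before processing the rest. Fixing your existing cryosections on the slide might rescue them, but test that beside a paraffin control.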